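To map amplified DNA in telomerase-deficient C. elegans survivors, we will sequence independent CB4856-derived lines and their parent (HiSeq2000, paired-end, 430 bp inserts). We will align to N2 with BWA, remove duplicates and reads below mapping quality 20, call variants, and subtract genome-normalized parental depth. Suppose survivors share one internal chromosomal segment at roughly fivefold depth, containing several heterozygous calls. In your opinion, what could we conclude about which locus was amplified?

The heterozygous calls are the telling detail. C. elegans lines maintained by selfing should be almost entirely homozygous, so ordinary differences between CB4856 and N2 should appear in essentially all reads. Several mixed calls within an amplified segment suggest that reads from two or more slightly different copies are aligning to one place.

That is a realistic possibility because CB4856 differs from N2 by many insertions and duplications. If it carries a second copy that N2 lacks, BWA will place those reads on the internal look-alike. They can have high mapping quality because the reference offers no competing location, so the threshold of 20 will not remove them. Subtracting parental depth shows that the survivors gained copies, but cannot show which copy was multiplied. Independent survivors share both the parent and the reference, so their agreement does not settle this either. Mutations acquired during amplification could also produce mixed calls, although they would rarely be identical across lines.

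We could conclude that sequence homologous to this segment was amplified, but not that the internal locus was the source or that the extra copies reside there. In telomerase-deficient survivors, a copy near a chromosome end, spread by recombination to maintain telomeres, is a serious alternative that would change the biological interpretation.

First inspect the parent's unsubtracted data. Roughly double depth and the same mixed calls at about 50% would indicate a pre-existing duplicate. Then see which alleles rise in the survivors, since these identify the amplified version. Look for discordant pairs and split reads joining the segment to telomeric repeats or other flanks, and realign to a long-read CB4856 assembly. The 430 bp inserts can reveal junctions but cannot span a long duplicate, so confirm its location with long reads or junction PCR, supported by FISH, before naming the locus.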